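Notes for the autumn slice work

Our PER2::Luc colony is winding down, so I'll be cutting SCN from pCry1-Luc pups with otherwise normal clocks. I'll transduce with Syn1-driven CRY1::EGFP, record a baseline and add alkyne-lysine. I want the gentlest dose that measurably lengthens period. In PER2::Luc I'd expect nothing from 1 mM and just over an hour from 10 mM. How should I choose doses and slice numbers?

Starting above 1 mM is tempting, but it would throw away the very dose I may want. In pCry1-Luc, 1 mM adds about an hour despite looking like vehicle in PER2::Luc. I'll keep it and power for a bit less than an hour. At 10 mM I should get roughly two hours, sometimes one and a half, and I'll need spares because some rhythms will damp beyond fitting.

Before the old colony goes, I need both lines in one pilot, sharing a virus batch, at vehicle, 1 mM and 10 mM. For every slice I'll take treated period minus baseline period and image EGFP at the same interval after induction, as it keeps brightening for days. That measurement matters because the gap might come from unequal CRY1 production, as well as from the reporter or strain background.

A difference between equally bright slices means separate calibrations. Agreement only after matching brightness means dosing by expression. Agreement at equal doses, with error bars tight enough to exclude the expected gap, means no correction. I'll reserve the PER2::Luc pups today.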